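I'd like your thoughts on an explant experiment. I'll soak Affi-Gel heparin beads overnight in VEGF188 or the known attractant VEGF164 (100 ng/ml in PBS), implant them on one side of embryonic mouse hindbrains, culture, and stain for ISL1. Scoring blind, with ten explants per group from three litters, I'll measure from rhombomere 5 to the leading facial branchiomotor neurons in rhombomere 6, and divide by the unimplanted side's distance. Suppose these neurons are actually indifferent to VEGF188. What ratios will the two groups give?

What catches my eye is that your reference side has no bead, so each ratio includes the effect of implantation as well as that of the protein. Could a heparin bead pull these neurons along by itself? It displaces some tissue, and it could bind endogenous heparin-binding factors, including the hindbrain's own VEGF.

For that to mislead you, though, the bead would have to advance the leading neurons consistently, by a distance comparable to the effect of a real attractant. A small local wound has no obvious reason to do that. If anything, damage or a bead sitting in the path would hinder migration in the occasional explant. As for captured factors, the bead makes nothing of its own. It would be collecting scarce protein that is largely held on the surrounding matrix, and would act mainly as a sink. That is quite different from a bead loaded overnight, which arrives with a supply to release. Heparin beads are standard carriers in this kind of explant because they do little without a cargo, and I don't see anything in your setup that would change that.

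So if the neurons are indifferent to VEGF188, I'd expect that group's ratios to scatter around 1.0, with the two sides migrating about equally far. Individual explants will fall above or below that because of dissection, bead placement and natural asymmetry. The VEGF164 group should average clearly above 1, with neurons on the implanted side extending further towards the bead, assuming it sits ahead of them along their route. I couldn't give you an exact value, since that depends on bead position and culture time.

Both groups also receive the same beads and the same surgery, so any small implantation effect is shared. With ten explants each, scored blind, you should see VEGF164 enhance migration while VEGF188 leaves it essentially symmetrical.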